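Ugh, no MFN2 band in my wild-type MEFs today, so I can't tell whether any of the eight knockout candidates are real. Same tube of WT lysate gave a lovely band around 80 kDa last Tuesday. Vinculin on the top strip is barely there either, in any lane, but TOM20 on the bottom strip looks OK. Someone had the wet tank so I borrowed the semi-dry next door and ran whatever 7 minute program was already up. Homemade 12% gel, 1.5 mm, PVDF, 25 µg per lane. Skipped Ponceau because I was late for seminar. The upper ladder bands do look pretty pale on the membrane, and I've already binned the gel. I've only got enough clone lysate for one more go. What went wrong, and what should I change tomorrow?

Your larger proteins almost certainly stayed in the gel. Seven minutes of semi-dry is too little for a 1.5 mm 12% gel, so TOM20 at about 15 kDa got out, while MFN2, vinculin at about 120 kDa and the upper ladder mostly didn't. Your lysates and antibody are probably fine, and all eight candidates are still in play.

Tomorrow, pour an 8% gel, 1.0 mm if your sample volume fits, and load the same 25 µg. TOM20 will run with the dye front, so use vinculin as the loading control, or a 4 to 20% gradient gel if you want both. Book the wet tank now and transfer at 100 V for 90 minutes in cold Tris-glycine with 10% methanol and an ice pack, or at 30 V overnight in the cold room. Wet the PVDF in methanol first. If the tank is taken, I'd wait, though a thin 8% gel should also transfer on a standard semi-dry program of about 25 V for 30 minutes.

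Since you only have one go with the clones, rehearse with WT lysate and ladder if you can spare the day. On the real run, check that the upper ladder bands have left the gel, and Ponceau before blocking. You want even staining from 70 to 130 kDa in every lane. Keep the gel in transfer buffer until you've seen that, because you can still transfer leftover protein onto a fresh membrane. Put WT at both ends, and cut carefully at 100 kDa, or probe the intact membrane for MFN2 first. Only call a knockout where MFN2 is absent, vinculin is solid and the WT band is strong.

Keep today's membrane too, as a more sensitive substrate might give you a hint, though blank lanes won't prove anything. If the clones are growing or frozen, seed a well of each now so that tomorrow's lysate is no longer your last.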